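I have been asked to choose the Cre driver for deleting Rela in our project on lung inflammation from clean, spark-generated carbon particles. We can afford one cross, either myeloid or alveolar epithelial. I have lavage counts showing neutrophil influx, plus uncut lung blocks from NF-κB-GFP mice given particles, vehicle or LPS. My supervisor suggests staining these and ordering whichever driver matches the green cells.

A year of breeding depends on identifying the responder, and these blocks may not identify one. Mild sterile particles can inflame a lung while leaving GFP undetectable everywhere, however well the LPS blocks stain. I cannot drop either lineage for being blank.

Before ordering, I need transcript measurements from separated cells, and wild-type mice will do. I will find the peak by whole-lung qPCR, starting around 12 hours, then isolate type II cells and sort macrophages away from neutrophils. Extra macrophage samples at 3 and 6 hours will cover an early burst. Each treatment needs four or more independent preparations, with any pool counted once.

My panel will include Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz, normalised to Actb and Hprt. I will calculate 2^(−ΔΔCt) against each population's time-matched vehicle and choose the lineage in which several genes consistently rise, checking that they match the lavage chemokines.

Transcripts only suggest NF-κB involvement, so I also want a DNA-binding assay on that fraction before committing to Rela. The knockout will then test whether those cells initiate the inflammation.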